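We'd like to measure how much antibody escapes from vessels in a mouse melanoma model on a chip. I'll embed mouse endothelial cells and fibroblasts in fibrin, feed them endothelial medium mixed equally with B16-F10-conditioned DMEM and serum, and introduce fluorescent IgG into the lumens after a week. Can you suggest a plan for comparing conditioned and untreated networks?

Find out how much conditioned medium your networks tolerate before committing to equal parts. Human umbilical vein networks given half or more HCT116 medium become badly distorted and lose reliable perfusion, going by observation rather than tallies of failed chips. At a third, they widen and remain open. Your mouse cells and melanoma medium may have a different limit, but you can only measure leakage from vessels that the IgG enters.

Prepare a few chips in each of four feeds: no conditioned medium, one-third, one-half, and one-half DMEM with serum that has never been on cells. Start these at 48 hours. On day seven, add fluorescent dextran to one side, record whether it crosses through the lumens, and measure vessel widths.

If untreated networks fill poorly, fix those first, trying continuous VEGF and FGF if you had removed them. Once they fill, failure at one-third calls for trying less, while failure in the cell-free mix suggests conditioning in endothelial medium.

Measure IgG escape at a fraction that both changes morphology and fills reliably.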